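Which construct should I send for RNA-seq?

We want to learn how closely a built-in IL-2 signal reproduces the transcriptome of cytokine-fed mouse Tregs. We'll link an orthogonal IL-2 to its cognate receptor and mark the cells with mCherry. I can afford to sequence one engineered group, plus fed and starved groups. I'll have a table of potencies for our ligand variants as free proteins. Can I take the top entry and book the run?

A ligand's potency in solution and its ability to sustain cells when fused to its receptor can run in opposite directions. In cultured mouse Tregs, a weak orthogonal IL-2 makes a working fusion, yet a much more potent variant on an identical linker signals inconsistently and leaves expression close to that of starved cells. Your top entry could therefore give you a second starved group. The cause hasn't been identified, and one ligand pair doesn't show that weak usually wins.

Settle the construct by flow cytometry before you pay for sequencing.

1. Take selective ligands from both ends of the table. Combine each with several linkers, using the same glycine-serine and CD25-derived set throughout, because different pairs favor different linkers. For termini roughly 41 Å apart, try 15–26 residues.
2. Culture transduced and untransduced cells together without cytokine. Include a receptor-only control as well as your fed and starved ones.
3. Measure phospho-STAT5 at 15–18 hours and three days after transduction. Treat it as supporting evidence, since the poorly performing potent fusion is also positive on day three.
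4. Divide percent mCherry-positive on withdrawal day five by percent mCherry-positive on day one. Rank on this number.
5. Inspect phospho-STAT5 in mCherry-negative cells, and drop fusions that activate them. Feeding the neighbors can flatten the ratio just as a poor fusion does. If no cells signal, assay the fusion protein, since red fluorescence doesn't establish its abundance.
6. Confirm the best candidates with Bcl-2 and dye dilution, and test their responses to native cytokines.

Keep expression within the Treg lineage, particularly if mice come next, because the working fusion makes autoreactive conventional T cells more harmful. Foxp3 knock-in is workable in mouse cultures.

Book the run for whichever fusion sustains its own cells best without stimulating the others.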